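An imprint in the skin, and needles that never swelled: these are the signs that a hydrogel microneedle patch has lifted out during a permeation test. A loose weight may not hold it beneath the liquid drug reservoir. With nothing delivered, a perfectly usable drug can be written off.

I also read that cultured gut crypts, the glands of the intestinal lining, can let go during magnesium-free washes, probably because their adhesion depends on that ion. The hormone signal drops because the cells have gone. Both assays keep producing numbers after their subject has come loose.

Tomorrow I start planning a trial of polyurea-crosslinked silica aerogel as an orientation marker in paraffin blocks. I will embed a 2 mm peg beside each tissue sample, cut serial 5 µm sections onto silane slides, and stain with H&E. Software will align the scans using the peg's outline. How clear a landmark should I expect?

My landmark has to remain fixed through a series of rinses, and anything lightly stuck can vanish or shift under that treatment. The peg slice is my patch or crypt, and the stain line supplies the washes. With no tissue around it, a lost peg wouldn't even leave an outlined hole. I expect missing landmarks, and any that resettled could misalign the stack. I might then reject the aerogel as too fragile for processing.

In fact it survives both processing and cutting. It is early in staining that it readily parts from silane, as from poly-L-lysine and Superfrost. Neither a clamp nor a buffer change is my answer; I need egg albumin-coated glass, which keeps it through H&E and coverslipping. It takes up some stain, so it should be visible. As the evidence is limited, I'll photograph a few albumin sections before dewaxing and after coverslipping, and check that each peg holds its position before cutting the series.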